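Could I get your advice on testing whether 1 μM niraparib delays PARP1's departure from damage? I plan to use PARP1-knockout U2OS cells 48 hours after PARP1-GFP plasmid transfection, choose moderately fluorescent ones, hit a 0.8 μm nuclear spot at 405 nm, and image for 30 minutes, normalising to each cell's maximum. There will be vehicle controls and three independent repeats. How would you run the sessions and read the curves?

Your signal reports how much PARP1-GFP occupies the spot, which reflects arrival, departure and the lesions remaining. A lasting focus could therefore consist of rapidly exchanging molecules. That limits claims about physical trapping, but still lets you test net clearance.

Fading could imitate departure, although dividing the background-subtracted spot intensity by that of the surrounding nucleus largely removes it. Normalising to the maximum could also make a later peak look like slower loss, but a modest shift would hardly explain a difference lasting tens of minutes. If niraparib did nothing, both groups would peak and decay together.

I would run it as planned. Preincubate for about an hour, keep drug or matched DMSO present throughout, and alternate dishes at 37°C with fixed laser settings and similar expression levels. Take predamage frames, then image without saturation every few seconds initially and every 30 to 60 seconds afterwards. Subtract the predamage ratio before scaling to the maximum, and retain peak heights and times.

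Compare the fraction remaining at 10, 20 and 30 minutes, and the time from peak to half-maximum where it is reached. I expect vehicle foci to fade substantially within roughly ten minutes and niraparib foci to persist longer. Report that as delayed clearance of PARP1 from damage sites, since individual residence times would need FRAP.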